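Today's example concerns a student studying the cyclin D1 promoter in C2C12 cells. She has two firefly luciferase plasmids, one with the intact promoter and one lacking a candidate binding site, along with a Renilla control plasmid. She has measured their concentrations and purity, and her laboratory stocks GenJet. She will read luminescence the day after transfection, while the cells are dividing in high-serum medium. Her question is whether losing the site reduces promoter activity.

She should use the manufacturer's suspension transfection as written. Let us go through it at the bench.

First, she grows healthy myoblasts, splitting them before they become crowded. Second, she prepares a DNA mixture for each promoter, keeping the total DNA and the proportion of Renilla plasmid identical. Third, she combines the DNA and GenJet in serum-free DMEM, using the product sheet's amounts for her dish size, and allows about 15 minutes at room temperature for complexes to form.

Fourth, timing the work so that the complexes are fresh, she trypsinizes the cells, stops the trypsin with serum-containing medium, counts out the specified number, and pellets them gently. Fifth, she removes the supernatant, resuspends the cells in the complexes, and incubates them at 37°C for the stated time. Sixth, she adds warm growth medium, plates the cells, and makes any medium change that the sheet specifies.

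The following day, she checks that the cells have attached, lyses them, and reads both luciferases. She subtracts the background from untransfected cells, divides firefly by Renilla for each dish, and compares that ratio between the two promoters. She repeats the experiment with independent transfections.

Some of you will have heard a warning about this reagent and this cell line. It applies when the transfected cells must become myotubes. After treatment in suspension, many stay rounded, fusion is poor, and the few myotubes express little. If she needed myotubes, she would transfect an attached monolayer at about 95% confluence, in just enough serum-free medium to cover it, and start differentiation about 3.5 hours later.

But look at when she takes her measurement. Her cells are still dividing in high serum, one day after receiving the DNA. They are never asked to fuse, so impaired differentiation gives her no reason to change the usual procedure.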